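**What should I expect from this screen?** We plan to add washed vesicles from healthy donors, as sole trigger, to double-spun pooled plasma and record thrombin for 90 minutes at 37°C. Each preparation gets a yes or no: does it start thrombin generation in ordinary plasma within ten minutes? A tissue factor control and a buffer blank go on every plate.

**Best answer:** Leftover platelets are the usual worry, but your double spin deals with those.

More interesting is that you have a faint stimulus in a medium that opposes it, which tends to give late, straggling responses. Here the opposition is tissue factor pathway inhibitor. Many of your curves may never finish, and late lag times will repeat poorly. Anyone comparing peaks or areas would need to block that inhibitor with antibodies, in plasma from low-contact-activation tubes.

But you only score onset within ten minutes in ordinary plasma. A curve starting at 25 minutes and its duplicate starting at 45 both mean no, whether or not they finish. Expect mostly noes from healthy donors, with some untidy tails. Run the plasma as it is, confirm that the positive control starts in time and the blank doesn't, and score as planned.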